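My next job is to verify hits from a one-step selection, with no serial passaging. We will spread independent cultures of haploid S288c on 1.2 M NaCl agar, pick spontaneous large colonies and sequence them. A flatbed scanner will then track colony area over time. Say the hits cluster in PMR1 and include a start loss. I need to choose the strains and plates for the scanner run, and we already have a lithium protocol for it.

The scanner changes how I measure growth, but this is still S288c on sodium plates. There, selected PMR1 start-loss and missense alleles give resistance and the deletion gives sensitivity. If I verified by knockout, I'd get beautifully precise curves telling me to abandon the right gene.

Part of me suspects that the deletion bothers a nearby gene, but I wouldn't put money on that over the mutants keeping some protein. Copying the actual mutations gives me a valid test either way.

So I'll introduce the start loss, and a missense hit if we get one, into the unselected parent at PMR1 itself. Any marker goes into the wild-type control too. Each plate will carry the parent, the copies, the original isolates and the deletion, started from equal cell amounts.

The lithium protocol won't help. Both the deletion and the selected alleles resist lithium, which would make them look interchangeable. I'll scan plain YPD and 1.2 M NaCl, and accept a hit as sufficient when its copy grows like the isolate it came from.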